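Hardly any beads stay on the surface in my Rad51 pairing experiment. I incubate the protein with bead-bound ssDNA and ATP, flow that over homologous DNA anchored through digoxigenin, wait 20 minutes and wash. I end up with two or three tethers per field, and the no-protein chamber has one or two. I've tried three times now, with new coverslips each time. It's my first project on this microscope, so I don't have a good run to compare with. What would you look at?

My best bet is inactive filaments, especially if this is human Rad51 in magnesium, where it hydrolyses ATP and stalls with ADP bound. Try 2 mM calcium chloride in place of magnesium, with 2 mM ATP and 1 µM Rad51, preincubating for ten minutes at 37 °C. For yeast Rad51, keep magnesium and add ATP regeneration. Your present counts are indistinguishable from background.

Before that run, check on paper that the digoxigenin strand is complementary to the bead's strand. If they have the same sequence, successful exchange frees the bead, and you need to move the label to the other primer.

The surface is also untested, so run a chamber with your target carrying digoxigenin at one end and biotin at the other. With streptavidin beads, you should get dozens of jiggling tethers per field. If you don't, replace the anti-digoxigenin and check the beads and DNA concentration. This also gives you a good run to compare with.

If that works, record during the incubation. Beads that tether and then vanish on washing call for slower flow, with ATP and calcium in the wash. If none linger, confirm the beads carry ssDNA using a fluorescent complementary oligo, and test exchange with oligos on a gel. Get that reaction working before spending more coverslips.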